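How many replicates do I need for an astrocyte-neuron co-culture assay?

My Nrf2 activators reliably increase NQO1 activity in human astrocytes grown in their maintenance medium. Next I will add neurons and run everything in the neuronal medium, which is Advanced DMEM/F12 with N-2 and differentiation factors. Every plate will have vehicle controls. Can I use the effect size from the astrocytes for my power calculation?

Best answer: Not yet, because that effect may disappear. Advanced DMEM/F12-based medium can push astrocytic Nrf2 to an apparent ceiling, even without neurons, cAMP or GDNF. Expect Keap1-directed activators to give about 1-fold over vehicle. Your controls rise too, hiding the cause, and replication cannot recover the response.

Plate astrocytes alone at co-culture density in maintenance medium, your neuronal medium and Neurobasal/B-27, matching your planned exposure. Give each vehicle or 40 µM dimethyl fumarate for about 30 hours, then measure NQO1 within the linear range. Calculate two ratios:

B = vehicle in test medium / vehicle in maintenance medium

F = treated / vehicle in the same medium

High B with F near 1 suggests saturation. Confirm that Nrf2 siRNA removes the rise while non-targeting siRNA does not. Replace the base before dropping supplements, aiming for B near 1 with F preserved.

The evidence is limited, and support for Neurobasal/B-27 comes from astrocytes alone with 20 mM added KCl. Verify differentiation and induction in your co-culture, then use that effect and variance for your calculation.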